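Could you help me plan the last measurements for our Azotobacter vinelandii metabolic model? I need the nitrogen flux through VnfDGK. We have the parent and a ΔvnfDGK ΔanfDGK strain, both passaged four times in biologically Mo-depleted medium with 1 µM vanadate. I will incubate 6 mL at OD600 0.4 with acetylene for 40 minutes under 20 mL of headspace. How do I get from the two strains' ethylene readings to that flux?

The usual approach is to subtract the mutant as background and convert the remainder to fixed nitrogen, but that could erase your whole signal. This mutant can match its parent's ethylene output and its ethane fraction of about 0.6%. It accumulates NifDK, plausibly loaded with the vanadium cofactor FeV-co. The parent has much less NifDK, so the mutant does not represent its background.

1. Calibrate both strains for about 1.6 nmol/min/mL at OD600 1. Your vials should reach roughly 25 × 1.6 × 0.4 × 6 × 40 / 20 ≈ 190 ppm ethylene, with about 1 ppm ethane. Run a pilot, since supporting evidence is limited.
2. Subtract only cell-free blanks, and add ΔnifDK and Mo-replete cultures for comparison.
3. Verify the deletions by PCR and blot for NifDK, VnfK and VnfG. Ethane cannot assign activity to VnfDGK.
4. Check cellular Mo by ICP-MS. Each pmol could support roughly 0.2 nmol ethylene/min.
5. Measure nitrogen flux by ¹⁵N₂ incorporation, because equal acetylene reduction need not mean equal fixation. Enter the parent's value as total nitrogenase flux unless you can independently establish VnfDGK's share.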